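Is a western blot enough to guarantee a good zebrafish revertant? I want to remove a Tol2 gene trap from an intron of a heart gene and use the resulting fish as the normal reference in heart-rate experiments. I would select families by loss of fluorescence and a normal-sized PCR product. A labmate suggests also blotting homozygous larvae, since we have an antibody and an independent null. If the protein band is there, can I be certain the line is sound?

Best answer: Run the blot, and check the heart phenotype and sequence too. No, a protein band alone is not a guarantee, since a line could make too little protein or carry a background mutation affecting the heart.

Skipping the check leaves you trusting a PCR product that says nothing about DNA outside the primers. Fly Minos lines can lack detectable protein with the element fully gone and the coding sequence unaltered. That makes it a possibility to test in Tol2 fish, with no known rate to go by. If it happened, your normal reference would be a mutant.

First make sure that the antibody's band is missing in the null. Then compare equally loaded samples from homozygous revertants, wild type and null, and examine their hearts at the same age. If the revertant is reproducibly low, cross it to the null. Failure to complement points to your gene, whereas complementation suggests a background change or an assay problem.

Adopt the family as your reference when sequence, protein level and phenotype all match wild type.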